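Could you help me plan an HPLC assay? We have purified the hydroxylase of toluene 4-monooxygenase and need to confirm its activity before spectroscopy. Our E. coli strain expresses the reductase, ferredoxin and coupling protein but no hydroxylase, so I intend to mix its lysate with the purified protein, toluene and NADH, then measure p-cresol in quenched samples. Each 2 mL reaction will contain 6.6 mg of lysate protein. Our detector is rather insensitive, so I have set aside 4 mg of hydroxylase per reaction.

The most important change is to replace that single large addition with a series of smaller ones. Your lysate holds a fixed supply of partners, and excess hydroxylase can reduce total product formation, probably by tying them up in incomplete complexes. You propose about 0.6 mg per mg of lysate protein, whereas even 0.25 can make a related enzyme appear inactive.

1. Measure the protein in one lysate batch and use 6.6 mg in every reaction. You need no alkyne pretreatment, because there is no resident hydroxylase to inactivate.

2. Calculate the starting dose as 0.1 × lysate protein mass, or 0.66 mg. Run 0.165, 0.33, 0.66 and 1.32 mg. The ratio rests on sparse evidence from isoprene monooxygenase, and your expression strain may supply more partners. Go higher if the rate is still climbing proportionally.

3. Include lysate alone and a buffer blank. If you can obtain lysate containing the complete active system, assay it with and without your highest dose. A decrease shows that the preparation inhibits at that loading.

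4. Equilibrate the sealed vials with toluene, start with NADH, and quench samples every 3 minutes for 15 minutes. Convert peaks to amounts using p-cresol standards and fit the initial slopes. If the peaks are small, concentrate the analytical samples and check recovery.

5. Subtract the lysate-only rate and divide by the milligrams of hydroxylase, using only the proportional range. Call this an apparent specific activity, because it depends on partner supply.

6. If you see little product, go lower, or add purified ferredoxin and coupling protein equimolar with the hydroxylase. Raising them together may also give the larger signal you need. Retain the lysate's reductase, since a replacement may reduce ferredoxin yet fail to drive hydroxylation.

7. If that also fails, check for two irons per αβγ unit and confirm that the small γ subunit survived purification.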